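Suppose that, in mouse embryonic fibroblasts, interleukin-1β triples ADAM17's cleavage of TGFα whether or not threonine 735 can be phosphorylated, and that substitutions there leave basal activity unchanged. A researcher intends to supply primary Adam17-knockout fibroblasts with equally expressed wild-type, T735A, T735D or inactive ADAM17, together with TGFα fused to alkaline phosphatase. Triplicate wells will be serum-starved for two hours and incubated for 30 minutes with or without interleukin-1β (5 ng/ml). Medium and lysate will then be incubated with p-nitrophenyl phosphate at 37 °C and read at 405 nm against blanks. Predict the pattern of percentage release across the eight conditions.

Wild type, T735A and T735D will show similar basal release, and each will rise about threefold with interleukin-1β. Inactive ADAM17 will give low background release with or without the cytokine. If basal release were 5%, purely as an illustration, the three active forms would each go from about 5% to about 15%, while both inactive conditions would stay below 5%.

The three active enzymes match because they are equally expressed, the substitutions leave basal activity unchanged, and stimulation does not depend on phosphorylating threonine 735. The inactive form cannot restore cleavage, and the knockout cells have no endogenous ADAM17 to respond. Their small residual signal comes from other proteases, such as ADAM10, and nonspecific release.

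One might ask whether the bulky phosphatase changes how TGFα is cleaved. It sits at the outer, amino-terminal end of the substrate and leaves the membrane-proximal cleavage site intact, whereas residue 735 lies in the enzyme's cytoplasmic tail, across the membrane. Any effect of the fusion on cleavage efficiency would be shared by all the variants, so it should not alter their pattern.

Percentage release is the blank-corrected activity in the medium divided by that in medium plus lysate, multiplied by 100. This corrects for differences in cell number and reporter expression between wells, so the plot should show three matching pairs of low and high bars, followed by one flat, lower pair.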